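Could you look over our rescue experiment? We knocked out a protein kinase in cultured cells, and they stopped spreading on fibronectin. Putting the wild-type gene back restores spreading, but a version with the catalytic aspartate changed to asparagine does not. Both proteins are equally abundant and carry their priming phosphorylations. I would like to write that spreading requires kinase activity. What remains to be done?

Repeat the rescue with at least two inactive substitutions at matched levels, alongside wild type and empty vector, and titrate each protein's ATP affinity. A primed mutant can still lose non-catalytic functions. PKCα D463N binds ATP over 1,000-fold more weakly than wild type and behaves abnormally, while the equally inactive D463H mimics or exaggerates wild type.

If any inactive version restores spreading, catalysis is dispensable in that setting. If all fail, including one regulated normally, your claim is stronger. Findings differ between labs, so let your own measurements decide which mutant to trust.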